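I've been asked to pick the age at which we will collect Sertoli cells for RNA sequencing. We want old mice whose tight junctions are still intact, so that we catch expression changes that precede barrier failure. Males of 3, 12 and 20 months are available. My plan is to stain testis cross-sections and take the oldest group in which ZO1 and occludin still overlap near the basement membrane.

That overlap can't set my collection age. Adult claudin-11 knockout mice keep it, yet their barrier leaks and ZO1 is fragmented in whole-mounted tubules. If aging does likewise, I would be sequencing after the failure.

For a few mice per age, I'll section one testis and stain whole tubules from the other for ZO1, scoring outlines blind against the three-month controls. Unbroken outlines don't establish sealing, so separate testes will get biotin tracer between the tubules. I'll sequence the oldest group in which outlines are continuous and tracer stops at the junctions.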